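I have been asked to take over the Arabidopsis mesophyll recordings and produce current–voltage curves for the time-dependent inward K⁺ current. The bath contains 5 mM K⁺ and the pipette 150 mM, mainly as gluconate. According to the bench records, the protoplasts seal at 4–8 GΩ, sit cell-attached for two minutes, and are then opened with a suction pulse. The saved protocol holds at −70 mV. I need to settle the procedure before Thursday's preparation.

Is there any reason to change the hold? Negative holding causes trouble in Arabidopsis leaf protoplasts that slip into whole-cell mode before a gigaseal exists. Their inward current often grows until the cell is lost, and for such cells I would use a 0 mV command during settling and between pulses. These cells, however, have a seal of several gigohms before anyone ruptures the patch. That condition is absent, so I will keep −70 mV, which is reasonably near the K⁺ equilibrium potential.

1. I will calculate the liquid junction potential for these solutions and zero the pipette offset in the bath. With gluconate inside, the true membrane voltage will be appreciably more negative than the command.
2. I will form the gigaseal, confirm that it is stable, note its resistance and cancel the pipette capacitance.
3. I will set −70 mV and break in with suction, then measure cell capacitance and access resistance and set the series resistance compensation.
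4. I will allow several minutes for the pipette solution to equilibrate with the cell, and start once the baseline is steady.
5. I will step from −40 to −180 mV in 20 mV increments, making the pulses long enough for the current to approach a plateau. Between pulses I will return to the hold until the baseline recovers.
6. I will measure the time-dependent component as the final current minus the current just after the capacitive transient. If I want a separate leak estimate, I will take it only from a range where I have confirmed that the channels are closed.
7. I will find the tail current reversal potential and compare it with the K⁺ equilibrium potential.
8. I will recheck access and holding current, and reject cells that have drifted beyond limits set beforehand.

Finally, I will divide each cell's currents by its capacitance and plot them against the corrected voltage. Thursday's session can go ahead with the saved holding potential.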